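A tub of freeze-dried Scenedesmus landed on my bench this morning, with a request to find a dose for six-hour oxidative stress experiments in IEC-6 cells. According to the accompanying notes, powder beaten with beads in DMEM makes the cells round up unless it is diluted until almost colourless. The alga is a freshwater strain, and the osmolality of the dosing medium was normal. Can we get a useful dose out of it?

Possibly, if I rinse the biomass before beating it. Freshwater growth media leave residues on drying too, and normal osmolality only excludes bulk osmotic stress. Diluting further would reduce the algal contents along with whatever is doing the harm, while spinning the lysate would leave dissolved material behind.

I'll make a gentle 10% w/v suspension in DMEM, pellet it as softly as possible and repeat with fresh DMEM, keeping both supernatants. Only then will I restore the volume, break the cells at 4°C and remove debris at 200 × g for 10 minutes.

I can't predict whether I'll gain a doubling or orders of magnitude. Rinsed and unrinsed extracts will therefore share a six-hour plate, running tenfold from 1% to 0.0001%. After refining the rinsed limit, I'll halve it and confirm survival.

The salt explanation is still a guess, so I want the supernatants on cells at equivalent doses too. If the second does harm, I'll rinse again. Comparing their protein and pigment with the extract's will show whether I am throwing away the contents.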